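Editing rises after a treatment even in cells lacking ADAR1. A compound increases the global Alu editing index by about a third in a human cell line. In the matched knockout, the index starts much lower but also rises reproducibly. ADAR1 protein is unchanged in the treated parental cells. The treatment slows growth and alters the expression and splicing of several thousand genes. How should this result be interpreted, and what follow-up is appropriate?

The likeliest explanation is that the compound changes which Alu-containing RNAs are sequenced. The index is weighted by coverage, so more retained introns or other well-edited transcripts can raise it without any change in enzyme activity. That fits the widespread expression and splicing changes, and it can happen in the knockout because ADAR2 also edits Alus, mainly in introns. The result does not yet show that the compound stimulates editing.

The next possibility is increased ADAR2 activity, followed by residual ADAR1 from a mixed population, an in-frame allele or a p150-specific knockout that leaves p110. Compare absolute changes as well: if the knockout gains far fewer index points than the parent, most of the parental increase still requires ADAR1.

Start with the existing data. ADAR2 sustains little Alu editing in some lines, and a low index is sensitive to background, so check that the knockout's A-to-G signal and its increase clearly exceed those of other mismatch types. Compare intronic read fractions, then calculate the index separately for introns and 3' UTRs. Most usefully, recalculate it over Alus well covered in every sample, giving each a fixed weight. If the rise disappears, composition explains it. If the same sites become more edited, including in mature transcripts, altered activity or longer exposure of the RNA to the enzyme becomes more likely.

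If the rise persists, measure ADAR2 expression and editing at an expressed target such as FLNA or CYFIP2, and blot the knockout with an antibody recognising both ADAR1 isoforms. Then deplete ADAR2 in the knockout, or ideally delete it for an editing-free baseline, and repeat the treatment. Loss of the signal identifies the enzyme responsible, although it does not prove that the compound activates it.

For the next experiment, use at least three replicates, sample early and late (for example, at 4 and 24 hours), and include an unrelated treatment that slows growth similarly. Confirm several sites by amplicon sequencing. An early rise at matched sites, supported by an editing reporter, would justify mechanistic work, whereas a late rise shared by the growth control points to an indirect effect.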